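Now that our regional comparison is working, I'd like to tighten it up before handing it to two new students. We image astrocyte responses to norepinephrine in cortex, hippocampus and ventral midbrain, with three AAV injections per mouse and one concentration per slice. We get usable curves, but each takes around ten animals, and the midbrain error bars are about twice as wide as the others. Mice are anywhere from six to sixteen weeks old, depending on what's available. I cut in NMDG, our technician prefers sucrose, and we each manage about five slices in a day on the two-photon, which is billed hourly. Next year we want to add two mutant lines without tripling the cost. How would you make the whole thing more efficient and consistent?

The biggest saving would be getting a whole curve from each slice. Try five ascending concentrations, roughly 0.3 to 30 µM, applied for 30 to 60 seconds with five to ten minute washes. Responses can desensitize, so pilot this in three mice, repeating a middle dose at the end and comparing against your existing curves. If they disagree, use one test dose followed by a saturating reference. Keep unnormalized amplitudes and trace shapes too, since the mutants may differ in these even if nearly every cell responds.

Narrow the ages to eight to twelve weeks, image three weeks after injection, and use one virus lot. Pick one cutting solution. I'd choose NMDG with a strictly timed recovery, unless your records favor sucrose. Make norepinephrine fresh, with ascorbate, and protect it from light.

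Before adding midbrain animals, check whether the scatter lies between mice or between slices. The former points to age, injection or preparation, while the latter suggests location, so fix your landmarks and separate VTA from nigra. Wild-type VTA responses to norepinephrine range from strong to undetectable between labs, for unknown reasons, so confirm that yours hold under the final protocol before adding mutants, with hippocampus as a positive control.

Stagger two people's slices through one booking, and screen expression beforehand on a cheaper microscope. Widefield may suffice for bulk responses.

Have each student reproduce a wild-type curve from a written protocol first. Then size the mutant study from your pilot variance, counting mice as the replicates and interleaving littermate controls blind.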